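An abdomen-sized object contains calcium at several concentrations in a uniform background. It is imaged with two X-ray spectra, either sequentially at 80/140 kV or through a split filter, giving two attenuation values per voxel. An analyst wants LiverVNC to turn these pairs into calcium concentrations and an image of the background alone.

Calcium adds h HU at high energy and Rh at low energy, a difference of h(R − 1). Software using ratio E therefore recovers approximately the fraction (R − 1)/(E − 1).

Size can raise R in sequential scans and lower it with split filters, and the iodine correction apparently exaggerates each shift. Sequentially, E overshoots, leaving roughly a fifth of the calcium unremoved and uncounted. With split filters, E nears or crosses one, allowing saturation in either direction.

Therefore, measure the low-versus-high HU slope at two sizes to establish your trend, enter the size-matched slope, and disable the correction.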